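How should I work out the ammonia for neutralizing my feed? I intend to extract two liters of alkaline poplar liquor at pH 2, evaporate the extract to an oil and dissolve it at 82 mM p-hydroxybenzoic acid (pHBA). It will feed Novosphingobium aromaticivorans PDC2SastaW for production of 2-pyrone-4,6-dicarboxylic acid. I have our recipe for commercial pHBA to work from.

Copying that recipe assumes one ammonium per pHBA, whereas your oil can need about four. Feed this concentrated can also convert poorly, perhaps from ammonium, perhaps from co-extracted organics.

Titrate to pH 7, record the ammonia used and assay pHBA. Count all ammonium entering the reactor, including pH corrections, with 100 mM as a rough warning. Test a few dilutions and use one if it meets your titer. Otherwise, try pH 5.5 extraction with back-extraction into water, which brings the ratio near one. Its benefit at equal strength is unproven, so check conversion before scaling up.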